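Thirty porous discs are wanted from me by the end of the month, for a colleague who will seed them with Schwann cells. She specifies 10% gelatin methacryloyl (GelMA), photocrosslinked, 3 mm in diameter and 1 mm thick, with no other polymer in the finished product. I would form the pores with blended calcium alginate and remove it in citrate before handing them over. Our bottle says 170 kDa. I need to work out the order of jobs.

The tempting schedule is to cast, soak and deliver, because a free lump of this alginate disappears in citrate within 20 minutes. But inside GelMA discs like hers, it leaves residue even after two days. Alginate heat-shortened to roughly 16 kDa clears from them in 48 hours, going by fluorescence. Perhaps the network holds back long chains, though heating could also alter the particles. Other labs' results don't all agree, so my first job is a pilot with our bottle.

I'll gel fluorescein-labeled alginate at 20 mg/mL in 13 mg/mL calcium chloride, blend it for 30 seconds, spin it at 1,000 rpm for five minutes and keep the pellet. For each gram of dry GelMA, I need 16 g of wet particles, stirred into 10% w/v GelMA with LAP photoinitiator at 2 mol% of the crosslinkable groups. I'll use her actual mold and cast alginate-free blanks too. Everything gets 15 minutes at 5 °C, then ten minutes of 365 nm light at 10 mW/cm².

Before soaking, I must see that the labeled discs are plainly brighter than the blanks, and I'll save those microscope settings. Next come 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, a rinse, and new images of the centers. If I can't tell the two apart, I can use the bottle as it is.

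I'll reserve time in case I can. That would mean stirring 20 mg/mL alginate in water, covered, at 80 °C for three days, dialyzing against water with a 3.5 kDa cutoff, freeze-drying, and labeling some for a second pilot. If that also fails, I'll try a longer soak and recheck, then move to another template if necessary.

If only the heated batch clears, I'll make all thirty from it and tell her to expect discs over tenfold softer than solid GelMA.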